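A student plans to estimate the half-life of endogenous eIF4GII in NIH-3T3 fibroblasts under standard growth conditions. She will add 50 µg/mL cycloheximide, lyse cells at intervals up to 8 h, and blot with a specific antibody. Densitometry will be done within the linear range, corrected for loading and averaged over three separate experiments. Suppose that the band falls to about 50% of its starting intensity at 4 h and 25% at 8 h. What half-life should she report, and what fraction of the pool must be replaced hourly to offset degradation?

Cycloheximide stops ribosomes from elongating, so the band tracks the loss of protein made before the drug was added. Any translation that continued would top up the pool and lengthen the apparent half-life. However, 50 µg/mL is about 180 µM, enough to stop nearly all cytoplasmic translation within minutes. Even if 5% persisted, the true half-life would be roughly 3.6 h, a difference within ordinary blotting error. A large leak would also make the curve level off, whereas this band halves between 0 and 4 h and halves again between 4 and 8 h, as expected for first-order decay.

She should report a half-life of about 4 h. The degradation rate constant is k = ln 2 / 4 h ≈ 0.17 per hour. At steady state, offsetting degradation therefore requires synthesis equal to about 17% of the pool each hour. This is slightly above the 16% lost in one hour of the chase because, in untreated cells, the pool stays full while degradation proceeds.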